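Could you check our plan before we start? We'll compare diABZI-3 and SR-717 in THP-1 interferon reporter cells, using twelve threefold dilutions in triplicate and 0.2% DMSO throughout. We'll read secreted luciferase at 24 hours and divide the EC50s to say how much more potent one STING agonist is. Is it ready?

Not quite. Two unlike candidates are sharing one setting, and a shared setting flatters whichever it happens to suit. Soil bacteria ranked for iron-binding compounds on one carbon source suffer this way: a strong producer can look feeble on the wrong food.

Your setting is time. A slow agonist keeps gaining apparent potency after a fast one has nearly settled, so late readings favour it. For this pair, the gap can widen by tens of times between 8 and 24 hours, for unknown reasons.

Run full curves at both times, extending the dilutions to allow a 100-fold shift. Compare onset by following STING phosphorylation over the first several hours at each compound's EC80. If the ratio moves, add time points and report each ratio with its hour.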